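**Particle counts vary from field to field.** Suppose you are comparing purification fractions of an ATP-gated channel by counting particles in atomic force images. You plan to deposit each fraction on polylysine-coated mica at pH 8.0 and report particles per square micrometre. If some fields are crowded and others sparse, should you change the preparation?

The usual approach is to hold the protein down with polylysine, and its weakness appears when a live response is being measured. Rat P2X4 on that coating can need high ATP doses and minutes for a change that otherwise takes seconds, perhaps partly because of pH and ATP delivery. Your result is a particle count, which does not depend on the speed or sensitivity of any response. Polylysine is appropriate, and particles moving on uncoated mica would be harder to count.

Treat the scatter as an ordinary deposition problem. Cleave the mica freshly, cover it evenly with the coating solution and rinse off the excess. Mix each fraction gently, and dilute it until particles lie apart. Use the same volume, buffer, adsorption time and rinse throughout. Image a coated blank to check for specks that could be mistaken for protein.

Choose several fields without previewing them, apply one size threshold, and correct for dilution. Keep the polylysine, and report the mean count and its spread for each fraction.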